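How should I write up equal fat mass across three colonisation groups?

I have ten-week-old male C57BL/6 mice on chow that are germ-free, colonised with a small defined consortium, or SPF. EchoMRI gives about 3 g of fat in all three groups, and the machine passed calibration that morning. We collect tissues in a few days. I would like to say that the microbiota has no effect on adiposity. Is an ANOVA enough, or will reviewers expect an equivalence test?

Neither test can establish similar adiposity from those scans. A germ-free caecum weighs around 3 g, against half a gram in SPF mice, with consortium animals typically between. EchoMRI apparently reads an unpredictable portion of its contents as fat, even when calibrated, so your germ-free mice may really be leaner.

Use the tissue collection to make depot weights your primary endpoint. Have one person record body weight, then remove and weigh the full caecum. Someone else, unaware of group and caecal size, should excise and weigh interscapular brown, inguinal and visceral fat to fixed landmarks. Analyse each as depot grams = intercept + group effect + slope × live lean mass, and present them as an adiposity index.

Don't try rescuing the scans. Deducting caecal weight from body weight leaves the false fat in place, and scanning again without the caecum can inflate your SPF values.

The evidence comes from a single laboratory, without chemical carcass analysis, so graph your scan values against summed depots. Look for germ-free points lying higher or spreading more widely.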